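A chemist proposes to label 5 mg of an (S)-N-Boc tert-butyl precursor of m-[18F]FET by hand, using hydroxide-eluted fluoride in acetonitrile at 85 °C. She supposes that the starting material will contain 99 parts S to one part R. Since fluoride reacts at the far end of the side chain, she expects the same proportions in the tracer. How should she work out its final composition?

Measure both precursor and product by chiral HPLC that resolves a racemic standard, because this labeling partly racemizes the material. Define enantiomeric excess as ee = 100 × (S − R)/(S + R).

Assume that a fraction f loses its alpha proton to base, the likely mechanism, and regains it equally on either face. That fraction contributes no excess, so product ee = starting ee × (1 − f).

Her 98 should fall by about 20 points, making f roughly 0.2. Tosylate elution about halves that. She should use tosylate for this stock and pursue an N-trityl tert-butyl ester as the best bet for one enantiomer.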